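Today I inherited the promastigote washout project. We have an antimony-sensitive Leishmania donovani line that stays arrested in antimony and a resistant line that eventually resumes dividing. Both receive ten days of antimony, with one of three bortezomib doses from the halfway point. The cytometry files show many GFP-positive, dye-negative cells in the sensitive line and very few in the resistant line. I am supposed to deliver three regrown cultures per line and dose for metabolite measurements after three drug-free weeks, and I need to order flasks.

A cell lands in that viable gate because its membrane is intact and it still contains GFP. Neither requires it to be capable of division. The sensitive line could fill the gate with cells that never restart, while a handful of resistant cells repopulate their flask. Bortezomib being reversible does not guarantee recovery. If I order from these plots, I could give the spare flasks to the wrong line.

What I need is the fraction of cultures that regrow, so I will pilot each line and dose with antimony-only controls. Any simultaneous dosing schedule will need its own pilot, even if it stains identically. I will record absolute viable counts, since normalising each line to its control hides baseline differences.

After washing the independent cultures, I will look weekly for motile, multiplying cells. For each condition, p will be the number regrown by day 21 divided by the number started, with an exact binomial interval.

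Next I will find the n that gives P[Binomial(n, p) ≥ 3] of at least 0.95. Simply dividing three by a low p would leave me short nearly half the time.

For today's order, I can provisionally expect a fifth to a quarter of sensitive cultures to recover, and about nine in ten resistant ones. Per dose, that means 23 sensitive flasks at p = 0.25, or 30 at 0.20, and five resistant flasks. The evidence behind those rates is thin, so I will try lower values and substitute my pilot estimates when they arrive. I cannot attribute the difference to resistance alone or carry the rates over to other drugs or amastigotes.

Finally, I will confirm that controls regrow and passage every positive. Recovery can take over a month, so negatives stay in the incubator past the deadline. My record will say "no regrowth by day 21", with later observations added, and will make no claim of sterility.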